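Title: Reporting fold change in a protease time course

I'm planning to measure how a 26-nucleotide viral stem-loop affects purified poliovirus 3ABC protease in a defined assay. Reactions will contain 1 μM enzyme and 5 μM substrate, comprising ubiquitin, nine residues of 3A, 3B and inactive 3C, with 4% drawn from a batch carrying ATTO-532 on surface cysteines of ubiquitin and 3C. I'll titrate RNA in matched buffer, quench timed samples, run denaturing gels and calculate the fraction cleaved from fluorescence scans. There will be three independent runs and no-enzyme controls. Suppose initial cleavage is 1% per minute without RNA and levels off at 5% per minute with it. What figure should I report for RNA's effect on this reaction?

Report a fivefold increase in initial cleavage rate at saturating RNA. With 5 μM substrate and 1 μM enzyme, that is a rise from 0.05 to 0.25 μM per minute, or 0.05 to 0.25 cleavages per enzyme per minute. Calculate the ratio within each of the three runs, and give the mean and spread.

Could the ubiquitin or dye be responsible? The scans see only labelled molecules, so the low labelled fraction is no protection in itself. However, the same substrate is used with and without RNA, so any general effect on cleavability cancels in the ratio. To distort it, a modification would have to change the response to RNA specifically. Ubiquitin is a small, roughly neutral protein separated from the 3B–3C junction by a flexible stretch, and a small surface dye is an unlikely source of strong RNA binding. Neither gives a good reason to discount the result.

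Name the substrate and concentrations in the methods, and describe the effect as approximately fivefold stimulation under those conditions.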